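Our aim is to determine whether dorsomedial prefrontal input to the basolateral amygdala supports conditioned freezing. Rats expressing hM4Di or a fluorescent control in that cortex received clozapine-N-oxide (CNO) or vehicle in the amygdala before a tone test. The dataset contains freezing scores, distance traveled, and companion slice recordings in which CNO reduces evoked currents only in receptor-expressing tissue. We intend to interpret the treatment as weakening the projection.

Terminal chemogenetics can mislead when the Gq-coupled receptor hM3Dq is assumed to enhance release, because it sometimes suppresses it. That effect varies among laboratories and should be checked by recording wherever terminal hM3Dq is used. Our receptor is the inhibitory hM4Di, and the recordings agree with its intended action, so the standard analysis applies.

We will model freezing using receptor, drug, and their interaction, then repeat the model for distance traveled. A receptor-specific fall in freezing under CNO, without general hyperactivity, will support a role for this projection.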